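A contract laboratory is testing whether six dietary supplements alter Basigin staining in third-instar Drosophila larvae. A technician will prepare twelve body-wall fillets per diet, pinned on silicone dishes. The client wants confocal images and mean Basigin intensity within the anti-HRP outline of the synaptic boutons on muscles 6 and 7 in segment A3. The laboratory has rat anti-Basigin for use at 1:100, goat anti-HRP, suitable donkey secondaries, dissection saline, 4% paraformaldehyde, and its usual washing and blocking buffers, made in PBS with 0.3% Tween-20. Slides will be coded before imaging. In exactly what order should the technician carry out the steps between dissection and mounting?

The step most able to change your order is the first exposure to detergent, since Basigin is a membrane protein and Tween-20 permeabilises as well as washes. If your client wanted surface Basigin alone, antibody would have to go on before detergent. The request is for mean intensity within a bouton outline, however, so access to internal protein is acceptable. Extraction by a mild detergent should be small once the tissue is crosslinked.

Paraformaldehyde can mask epitopes and add background, but a short, uniform fixation gives little reason to expect differences between diets. The silicone and pins hold the muscle flat while it fixes, after which the fillets can move to tubes. Anti-HRP recognises glycans on neuronal proteins, so crowding near Basigin is conceivable, though hardly grounds for separate incubations. Its outline will include some closely apposed muscle Basigin, which is part of the measurement as specified.

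The blocking buffer could carry something relevant, because you have not named its protein. Goat serum contains IgG that your anti-goat secondary would bind, degrading the outline. Donkey serum avoids that. Rat and goat primaries are otherwise compatible, and your secondaries can be applied together.

Rinse the pinned fillets in saline, fix in 4% paraformaldehyde for 20 minutes, wash three times in PBS-Tween, and unpin. Block for an hour, using donkey serum as the blocking protein. Incubate with rat anti-Basigin (1:100) and goat anti-HRP together overnight at 4°C. Wash three times, add both secondaries for two hours in darkness, wash three times, rinse in PBS, and mount on coded slides. I am confident this standard sequence suits your measurement.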